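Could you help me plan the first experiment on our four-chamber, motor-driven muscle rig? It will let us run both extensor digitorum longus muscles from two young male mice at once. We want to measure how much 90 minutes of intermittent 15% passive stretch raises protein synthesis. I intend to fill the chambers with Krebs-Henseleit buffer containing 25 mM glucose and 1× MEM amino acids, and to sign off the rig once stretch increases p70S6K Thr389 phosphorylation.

Signing off a rig with a phosphorylation blot is customary, but it can approve conditions in which you will see no synthesis response. With your muscle and protocol, Thr389 phosphorylation climbs in that buffer while synthesis shows no detectable increase, despite the added glucose and amino acids. In high-glucose DMEM, stretch increases both. The reason for the difference has not been worked out.

Here is the plan I would follow.

1. Fill all four chambers with high-glucose DMEM at 37 °C under 95% O₂ and 5% CO₂, and exchange it every half hour.
2. Stretch one muscle from each mouse and hold the other at resting length. Rotate the chamber assignments between runs.
3. Supply ³H-phenylalanine from minute 60 to minute 90, at the same concentration and specific activity in every chamber.
4. Count the label in washed, precipitated protein, normalize to protein mass, and compare within each mouse.
5. Take any signaling samples from DMEM baths as well.

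Sign off the rig when stretch reproducibly increases incorporation.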